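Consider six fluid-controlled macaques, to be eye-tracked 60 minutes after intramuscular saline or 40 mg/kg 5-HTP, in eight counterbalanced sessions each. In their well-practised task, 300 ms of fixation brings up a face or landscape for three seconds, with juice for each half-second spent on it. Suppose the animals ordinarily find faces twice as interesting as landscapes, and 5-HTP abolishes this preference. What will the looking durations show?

My first instinct is to turn interest directly into time, with faces viewed twice as long as landscapes under saline and equally under 5-HTP. But that requires the animals to be free to look away when they lose interest, and here looking away costs juice. Each half-second on the image earns a reward, up to six per trial, whatever the image shows. These animals are fluid-controlled and well practised, so I expect them to have learned to keep their gaze on it throughout.

Could the preference still show through? For a twofold difference, landscape viewing would have to fall to 1.5 seconds or less, meaning that a thirsty monkey routinely gives up at least half its juice to avoid a very easy task. Some lapses are likely, particularly late in a session as thirst fades, and they might favour faces slightly. That would leave only a small, compressed difference for the drug to remove.

I also wonder about drowsiness or nausea from 5-HTP at this dose. Either could reduce trial initiation or shorten looking, but that would probably affect both categories and would reflect arousal or motivation for juice. It would not restore the missing saline preference.

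I therefore expect looking durations near the three-second ceiling for both faces and landscapes, under both saline and 5-HTP, with little or no drug-by-category interaction. The preference could be completely abolished and the data would still suggest that nothing happened to it. To detect the change, I would give a fixed reward for the initial fixation or at the end of the trial, independent of where the animal looks, and allow time for the old habit to fade. I would then confirm a face preference under saline before testing the drug. Showing a face and landscape side by side, with reward independent of choice, would also work.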